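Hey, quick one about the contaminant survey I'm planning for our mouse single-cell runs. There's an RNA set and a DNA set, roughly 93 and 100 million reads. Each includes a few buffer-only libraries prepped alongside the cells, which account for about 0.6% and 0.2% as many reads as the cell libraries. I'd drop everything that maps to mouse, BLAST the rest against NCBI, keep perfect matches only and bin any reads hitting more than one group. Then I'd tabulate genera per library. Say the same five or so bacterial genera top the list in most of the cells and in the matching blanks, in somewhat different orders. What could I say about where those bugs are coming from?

I'm tracing a bacterial read backwards. It could enter with the cell, the buffer, the enzymes or the handling, and the blanks share all but the first. Are they too shallow to tell me much? They hold roughly 550,000 RNA and 200,000 DNA reads. Even if only 1% survived filtering as bacterial, I'd have thousands, enough to identify dominant genera. Shallow sampling would lose rare ones, but wouldn't manufacture the same top five. Different rankings are expected when a few starting molecules get heavily amplified.

Could reads instead leak from cells into blanks through index misassignment? At these depths that's conceivable, but it would carry mouse reads along in proportion. I'd check before discarding them: blanks much richer in bacteria relative to mouse can't be explained that way. Finally, perfect matching and binning ambiguous hits leave behind poorly catalogued organisms and conserved sequences, but do so in both library types.

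I'd say the dominant genera most likely come from shared reagents or processing, with no evidence that they were associated with the mouse cells. I couldn't identify the particular reagent or step, infer live bacteria, or call a rare genus cell-specific just because the blanks missed it.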